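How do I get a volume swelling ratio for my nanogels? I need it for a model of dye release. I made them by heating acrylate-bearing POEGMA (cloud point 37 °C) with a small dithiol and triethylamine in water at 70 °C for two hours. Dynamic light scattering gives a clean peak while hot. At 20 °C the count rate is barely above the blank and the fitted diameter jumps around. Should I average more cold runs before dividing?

Averaging will not help, because that loss of signal indicates that your particles dissolved. You have no swelling ratio yet. Heating in water can create small aggregates without effectively crosslinking them, probably because the dithiol and amine remain largely outside.

Remake them with all three ingredients in one tetrahydrofuran (THF) solution. Use about 0.5 mg/mL polymer, one dithiol for every two acrylates measured by NMR, and catalytic triethylamine. Without letting it stand, drip it into three times its volume of deionized water at 70 °C, stirring vigorously. Give it two hours at that temperature, unsealed in a fume hood.

Then measure hot, cold and hot again. Only if a distinct particle population persists in the cold and returns to its original size should you calculate the ratio as (cold diameter / hot diameter)³. The recipe has support from just one copolymer, so tune the dithiol and catalyst if the signal still disappears.

For your release model, also try to get cryogenic electron microscopy. The objects may be clusters, making their diameter a misleading diffusion length.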